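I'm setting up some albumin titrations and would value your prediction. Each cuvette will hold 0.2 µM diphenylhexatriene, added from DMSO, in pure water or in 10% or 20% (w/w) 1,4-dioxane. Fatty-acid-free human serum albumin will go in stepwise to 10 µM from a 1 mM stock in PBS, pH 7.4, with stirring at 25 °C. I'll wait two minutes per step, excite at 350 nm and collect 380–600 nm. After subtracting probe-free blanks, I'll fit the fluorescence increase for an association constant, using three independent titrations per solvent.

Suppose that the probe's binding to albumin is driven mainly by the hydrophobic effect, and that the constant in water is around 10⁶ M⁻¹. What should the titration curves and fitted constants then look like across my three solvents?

Once your diphenylhexatriene leaves the DMSO, it can stay dissolved, aggregate, stick to the cuvette or enter albumin. Only the last gives a large fluorescence increase. Aggregation and wall losses will be worst in water, where slow recovery could make two-minute readings lag and lower the fitted constant. To reverse the solvent order, though, the error would have to be severalfold. At 0.2 µM with stirring, I would expect lost amplitude and modest distortion to be more likely. Watch one early addition for fifteen minutes, with the shutter closed between readings to limit photoisomerisation, and lengthen the wait if it keeps rising.

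Dissolved probe then partitions between solvent and protein. Dioxane makes the solvent more hospitable and may also occupy hydrophobic pockets, both of which weaken binding. It could also unfold or aggregate albumin, but 20% by weight is only about five mole percent, and this disulfide-rich protein is more likely to loosen than to lose its binding sites wholesale at 25 °C. That could affect the size of the decrease without creating or reversing the trend. Rising scatter in your blanks would flag aggregation.

Finally, the emitted light becomes a fitted number. Dilution is only 1%, albumin absorbs little at 350 nm, and your blanks remove its background. Free probe may be somewhat brighter in dioxane, so give each solvent its own baseline and amplitude.

You should see the steepest, most nearly saturating curve in water, with half-maximal signal near 1 µM albumin and about 90% binding at 10 µM. The curves should become progressively shallower and shift right with dioxane. Rough estimates are a few times 10⁵ M⁻¹ at 10% and 10⁴ to 10⁵ M⁻¹ at 20%. The last curve may be almost linear, leaving its constant poorly determined because your titration never approaches its plateau.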